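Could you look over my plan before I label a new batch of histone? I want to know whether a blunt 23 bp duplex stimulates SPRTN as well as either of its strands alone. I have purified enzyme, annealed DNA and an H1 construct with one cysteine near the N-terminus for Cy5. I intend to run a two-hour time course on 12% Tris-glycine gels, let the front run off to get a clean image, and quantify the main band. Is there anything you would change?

Yes, change the labeling site and the gel. A short blunt duplex activates SPRTN mostly to remove about 2 kDa from H1's C-terminal end. Your N-terminal Cy5 would remain on a product with about 90% of the original mass, which you could easily count as uncut. The single strands would give visible fragments because they also promote deeper cuts, and you might wrongly conclude that only they work.

First, make H1 with its sole cysteine at the very C-terminus and put Cy5 there. This matters most, because each clipped molecule then drops out of the full-length signal. Get your clean image by removing unreacted dye thoroughly after labeling.

Second, purify the annealed duplex so that leftover strands cannot explain its activity.

Third, start with 1 µM labeled H1, 2 µM SPRTN and 2.7 µM DNA at 30°C in pH 7.4 buffer with 150 mM NaCl. Take aliquots at 0, 5, 15, 30, 60 and 120 minutes. Run parallel tubes without DNA, without enzyme and with a catalytically inactive mutant.

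Fourth, switch to Tris-Tricine and do not let the front run off, or you may discard the very peptide you need. Scan the unstained gel from the wells to the bottom edge.

Fifth, count the duplex as an activator if any fluorescent product grows beyond the controls, even if it is only that tiny peptide. The main band should fade as it appears.

Finally, normalize the main band to time zero and fit F(t) = P + (1 − P)exp(−kt), with plateau P and rate constant k. Compare your three DNAs by k(1 − P), the initial rate. List product sizes and any SPRTN self-cleavage separately.

Your numbers will describe these oligonucleotides at this salt concentration with unmodified H1. Do not extend them to plasmids, or to polyubiquitinated substrates, which are cut on the order of a hundred times faster.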